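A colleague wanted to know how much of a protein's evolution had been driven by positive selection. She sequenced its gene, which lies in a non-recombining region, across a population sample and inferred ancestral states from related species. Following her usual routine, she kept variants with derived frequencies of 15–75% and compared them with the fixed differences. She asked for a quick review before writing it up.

Trimming both frequency extremes looks cautious, but it can exaggerate adaptation. In fully linked DNA, sweeps carry weakly deleterious passengers to fixation, and the discarded upper range holds the evidence.

She should compute R = non-synonymous/(synonymous + 1) for each frequency class. If sweeps occur and R below 15% clearly exceeds mid-frequency R, she should restore the unfixed variants above 75%. Adaptive substitutions then equal non-synonymous divergence minus synonymous divergence times the widened window's R. Her original window suits dominant clonal interference, whereas dominant background selection can make both estimates much too low.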